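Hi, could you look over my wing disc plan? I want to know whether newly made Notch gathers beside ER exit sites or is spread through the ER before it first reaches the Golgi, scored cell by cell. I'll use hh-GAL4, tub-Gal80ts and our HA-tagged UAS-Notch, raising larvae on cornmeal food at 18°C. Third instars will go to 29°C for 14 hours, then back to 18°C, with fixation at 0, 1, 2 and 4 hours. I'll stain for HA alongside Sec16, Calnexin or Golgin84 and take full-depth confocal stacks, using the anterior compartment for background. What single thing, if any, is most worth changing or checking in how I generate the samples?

Let's put the timescales side by side. We want to catch Notch between synthesis and its first arrival at the Golgi, which for a large membrane protein should take tens of minutes to perhaps a couple of hours. Gal80ts needs a few hours at 29°C to release expression, so by 14 hours we have probably been making Notch for eight hours or more. That is several transit times, and our zero point will already contain HA in the ER, in the Golgi, at the surface and in endosomes.

Does returning to 18°C give us a chase? The food cools in tens of minutes, which is tolerable, but Gal80 must then regain control and the existing mRNA must decay. We should expect synthesis to continue through much of the four hours, while cooling also slows trafficking. All four samples could therefore show much the same mixture of old and new protein.

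Could the markers sort that mixture out? In flies, each small Golgi stack sits within a few hundred nanometres of an exit site, around the confocal limit laterally and below it axially. HA beside Sec16 could thus be Notch waiting to leave or Notch already in the Golgi, and Golgin84 in a separate disc cannot settle that for the same cell. The anterior compartment handles staining background well, but tells us nothing about protein age. Hours of overexpression could also back Notch up through the ER and make it look diffuse.

Our best chance is therefore when expression first appears. Cells will switch on unevenly, but scoring them individually lets us use the earliest ones, before surface and endosomal signal builds up.

As planned, we would very likely miss the first passage, so the thing to change is the 14-hour induction. We should fix directly from 29°C, hourly from about two to eight hours in a pilot, since my onset estimate is rough, and then sample closely around the first detectable posterior HA.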